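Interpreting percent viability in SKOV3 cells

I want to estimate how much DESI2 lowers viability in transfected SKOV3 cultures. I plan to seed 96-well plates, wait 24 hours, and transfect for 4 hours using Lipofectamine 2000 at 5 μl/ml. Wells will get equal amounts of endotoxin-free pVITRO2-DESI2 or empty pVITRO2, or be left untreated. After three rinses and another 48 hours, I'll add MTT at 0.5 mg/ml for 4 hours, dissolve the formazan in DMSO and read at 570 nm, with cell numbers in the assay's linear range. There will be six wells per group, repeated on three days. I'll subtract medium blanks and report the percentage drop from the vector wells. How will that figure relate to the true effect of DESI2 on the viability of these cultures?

Let's follow what each step does besides its job. Lipid and DNA stress cells, and cationic lipid can alter formazan handling, but our vector wells get the same exposure, and 0.5 μl per 100 μl is an ordinary dose. Endotoxin is excluded. The rinses come before much DESI2 is made, so they shouldn't selectively remove affected cells. DMSO arrives at the end, and blanks cover medium colour.

One thing we haven't matched is the burden of making an extra protein. Could any insert lower viability? To mislead us, that burden would have to rival the measured drop. A small protein expressed for two days probably costs a few percent at most, as a rough estimate, and the empty plasmid already carries active promoters and a resistance gene. It matters only if our effect is tiny.

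We might also wonder whether DESI2 changes MTT reduction per living cell. Dying cells lose that activity, but this is largely what we want to count, and nothing here suggests a large separate distortion.

So we should expect the percentage drop from vector wells to be a fair estimate of DESI2's effect on these cultures at 48 hours. It includes both death and slowed growth, averaged over transfected and untransfected cells.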